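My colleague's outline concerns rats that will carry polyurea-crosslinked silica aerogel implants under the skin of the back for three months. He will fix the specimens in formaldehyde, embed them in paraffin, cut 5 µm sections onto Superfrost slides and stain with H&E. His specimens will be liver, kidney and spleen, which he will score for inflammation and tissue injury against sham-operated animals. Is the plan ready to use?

Review: Yes, the routine method suits these specimens. Slide choice becomes a problem when a section contains the aerogel itself. That material adheres poorly to Superfrost, silane and poly-L-lysine slides and readily detaches early in H&E, leaving a gap that can be mistaken for degradation. Such sections belong on egg albumin-coated glass. Here, the implants sit under the skin, while the blocks contain liver, kidney and spleen. There is no implant in these sections to lose, and the scores concern only the organs.

He can proceed as follows.

1. Collect the organs promptly, sampling the same regions in implanted and sham animals so that the groups are comparable.
2. Trim the tissue into slices a few millimeters thick and fix it in ample neutral buffered formalin, using the same fixation time for both groups.
3. Dehydrate through graded alcohols, clear and embed in paraffin, keeping the orientation consistent.
4. Cut at 5 µm, flatten the sections on a warm water bath and collect them on the Superfrost slides.
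5. Dry the slides thoroughly, then dewax and rehydrate them.
6. Stain with hematoxylin, rinse, differentiate if the protocol requires it, and blue. Counterstain with eosin. Include both groups in each run so that staining variation does not follow treatment.
7. Dehydrate, clear and coverslip. Check for folds, tears and uneven color, and recut any unreadable section.
8. Code the slides and have them scored for inflammation and injury against criteria agreed beforehand, with the reader unaware of the group.
9. Compare implanted and sham groups using the animal as the unit of analysis.

These organ sections need neither a special coating nor an implant retention trial. The plan is approved as written, using the Superfrost slides.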